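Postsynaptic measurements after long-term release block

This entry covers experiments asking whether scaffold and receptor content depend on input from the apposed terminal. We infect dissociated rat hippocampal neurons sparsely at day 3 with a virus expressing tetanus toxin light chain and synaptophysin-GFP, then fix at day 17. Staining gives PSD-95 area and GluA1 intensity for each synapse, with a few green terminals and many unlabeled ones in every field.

1. Always infect sister coverslips with a matched reporter-only virus, on the same day and equally sparsely. This is the essential step. Unlabeled terminals in toxin cultures cannot be assumed active, because the enzyme can cleave VAMP2 at expression levels below GFP detection. No intensity cutoff solves this.
2. Score only definite contacts with GFP-positive terminals in either condition. Selecting both groups alike balances any viral preference for cell type.
3. Skip dendrites of neurons showing somatic or dendritic GFP, since toxin in the receiving cell could itself alter the measurement.
4. Reserve coverslips for bassoon and uncleaved-VAMP2 staining. Hide VAMP2 while selecting terminals, so that its brightness cannot guide your choice.
5. Record three VAMP2-negative fractions: q for unlabeled terminals in toxin cultures, s for green terminals in those cultures, and b for terminals in toxin-free cultures. Calculate f ≈ (q − b)/(s − b) to estimate the share of neighbors silenced. We measure this locally because the evidence is only qualitative and from one culture system.
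6. Test FM dye loading during depolarization to establish that release is blocked. Developmental claims also need this test before synaptogenesis, because a late block would miss early release.
7. Analyze coverslips as the treated units, blocked by preparation, because virus is applied to whole coverslips.
8. Compare overall activity between conditions. Separate networks may behave differently, so this design cannot by itself show that a change is synapse-specific.
9. Use neighbors as controls only when f is demonstrably small or each one has verified intact VAMP2 or vesicle recycling. Otherwise, expect about (1 − f) times the true difference, however many synapses you score.
10. Mark earlier null results from neighbor comparisons as unresolved until f is measured or the experiment is repeated as above. They may still prove correct. Do not dismiss earlier differences on these grounds, since this contamination shrinks effects.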